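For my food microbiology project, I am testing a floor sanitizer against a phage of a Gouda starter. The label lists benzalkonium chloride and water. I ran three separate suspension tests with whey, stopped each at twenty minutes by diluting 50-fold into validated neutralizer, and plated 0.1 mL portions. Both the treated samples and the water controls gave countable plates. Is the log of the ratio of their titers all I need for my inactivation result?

**Best answer:** Plaque assays count infectious units, so many live phages stuck together register as only one. That matters when a sanitizer aggregates phage, as polymeric biguanide (PHMB) can. With that ingredient, lost plaques may overstate inactivation despite a validated neutralizer, and you would compare several contact times and dilutions for erratic rises and falls before quoting a number.

Your only active ingredient is benzalkonium chloride. It is a quaternary ammonium compound that gives consistent inactivation curves, so yes, your planned calculation is adequate.

Choose a countable plate for each sample. Multiply its plaques by 50, then divide by 0.1 mL and by the dilution plated, writing a thousandfold dilution as 0.001. This gives plaque-forming units per mL in the original test mixture. Within each test, subtract the log₁₀ treated titer from the log₁₀ water titer.

Present the average of the three reductions with their standard deviation, and state the concentration, soil and contact time. Four logs is the usual benchmark. Limit your conclusion to this isolate, since related phages can differ considerably in tolerance.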